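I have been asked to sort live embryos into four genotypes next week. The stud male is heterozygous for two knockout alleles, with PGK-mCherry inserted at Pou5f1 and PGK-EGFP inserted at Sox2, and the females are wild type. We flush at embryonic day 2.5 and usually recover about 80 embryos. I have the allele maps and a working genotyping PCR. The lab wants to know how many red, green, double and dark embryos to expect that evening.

My first thought is 20 of each, since both cassettes use PGK. But in early embryos, a PGK reporter can stay faint until its host gene turns on strongly, so I need a separate schedule for each insertion.

First, I look up strong zygotic transcription for each host, ignoring maternal stores and trace expression. That gives provisional onsets around the 8-cell stage for Pou5f1 and at the blastocyst stage for Sox2. Our evening session falls between them, which matters more than anything else in this plan.

Second, I calculate each visible fraction as p = t × d, where t is the transmission probability and d is the fraction of carriers detectable. Both alleles have t = 0.5. In morulae, d should be approaching one for red and still near zero for green.

Third, because the loci are unlinked, red only is pR(1 − pG), green only is pG(1 − pR), double is pR × pG, and dark is (1 − pR)(1 − pG). I therefore expect about 40 red and 40 dark, with fewer red if some are still dim. Half of each pool will carry the Sox2 insertion unseen. Four classes of about 20 should appear only after both onsets, so I will book the full sort for around day 4.5.

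Fourth, I measure d by imaging individually cultured embryos beside known noncarriers and then genotyping them. The evidence for host timing is qualitative and limited to two loci, and fluorophore brightness and maturation could contribute. I will settle on the earliest stage that separates carriers cleanly, even if a glimmer appears sooner.

Finally, I check that each colour appears in about half the embryos. A shortfall suggests that carriers are contaminating my dark controls. Since these are knockout alleles, I will also immunostain samples of the positive and dark pools for OCT4 and SOX2, remembering that heterozygotes retain a working copy.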